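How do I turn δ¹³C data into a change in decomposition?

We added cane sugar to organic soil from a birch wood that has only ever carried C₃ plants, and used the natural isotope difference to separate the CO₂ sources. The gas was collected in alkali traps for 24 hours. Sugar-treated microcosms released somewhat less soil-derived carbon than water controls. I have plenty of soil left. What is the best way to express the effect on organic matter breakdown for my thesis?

Carbon isotopes in CO₂ tell you what was respired, which can differ from what was broken down. Microbes living on cane sugar may still digest organic matter for nitrogen. A modest drop in native respiration can therefore accompany a severalfold rise in gross nitrogen mineralisation, and your traps alone may point the wrong way.

Rerun the experiment with ¹⁵N pool dilution beside it. Mix 99 atom% ¹⁵NH₄Cl, at just 3 mg N per kg, into extra sugar and control microcosms at matching moisture. Harvest sets at 0, 4 and 24 hours, shaking 10 g in 50 mL of 1 M KCl for an hour. Filter, diffuse onto acid traps with MgO for three days, and measure ammonium-N (M) and ¹⁵N atom% excess (E).

The gross rate is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). It assumes constant rates, so compare intervals.

Present both fluxes as sugar minus control. Two decreases support slower breakdown. If nitrogen rises instead, call it decoupling, remembering that microbial turnover can also supply ammonium. Evidence across soils is thin, so let the paired measurements decide for yours.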